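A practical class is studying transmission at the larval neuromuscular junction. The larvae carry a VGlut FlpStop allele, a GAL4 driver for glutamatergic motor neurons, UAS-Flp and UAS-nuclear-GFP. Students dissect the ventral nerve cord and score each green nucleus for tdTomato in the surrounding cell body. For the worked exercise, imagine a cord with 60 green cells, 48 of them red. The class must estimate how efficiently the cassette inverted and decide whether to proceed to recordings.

**Question 1. Is counting red cells a suitable way to assess inversion in these larvae?**

Yes. Begin by asking whether the scored cells express the gene that holds the cassette. A UAS reporter inside an endogenous gene can remain completely dark, even with GAL4 and Flp, in cells that keep the gene off. A VGlut insertion in a cholinergic neuron would raise that concern. The proposed cause is silencing of the reporter along with the locus, although the evidence is limited. These motor neurons are glutamatergic and need VGlut to load their vesicles. The host gene is active, so ordinary counting is appropriate.

**Question 2. How should the class calculate and report the efficiency?**

First, identify the driver's cells in the green channel alone, so that red signal does not influence which cells are included. Second, score each for tdTomato, using the same threshold throughout. Third, divide double-positive cells by all GFP-positive cells. The example gives 48 divided by 60, or 80%. Fourth, repeat the calculation for each larva and report the mean and spread, treating the animal as the replicate. Describe the result as a lower bound on inversion, since a recently flipped cell may not yet contain enough tdTomato to be seen.

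**Question 3. Does the class need further crosses before recording?**

No. A working combination of allele and driver usually labels roughly 70–95% of cells, so the example is unremarkable. The red cells also show that the driver, Flp and cassette all function. A cross to a broad driver such as nSyb-GAL4 with UAS-Flp is useful when an allele is expected or found to be dark, because it helps to separate a faulty stock from an effect of cell type. Neither condition applies here. The students can proceed, recording from muscles supplied by red motor neurons and comparing them with their usual genetic controls.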